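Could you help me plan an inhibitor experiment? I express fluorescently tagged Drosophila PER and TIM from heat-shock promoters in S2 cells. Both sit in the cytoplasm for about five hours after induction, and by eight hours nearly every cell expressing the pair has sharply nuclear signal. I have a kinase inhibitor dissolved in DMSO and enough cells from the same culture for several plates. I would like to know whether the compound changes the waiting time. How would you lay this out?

A straightforward comparison of inhibitor and vehicle will do. A long wait would concern me if entry also leveled off with about half the cells still cytoplasmic. That combination can mean a subline is low in importin α1, the import adaptor for TIM, and I would then try co-transfecting the full-length protein against empty vector. But almost all your cells finish with nuclear signal. They import well, and lags of five or six hours can occur in such cells, so you can keep your present plasmids.

Split one transfection between the treatments. About two days later, give 30 minutes at 37°C, then add inhibitor or an equal volume of DMSO. Fix immediately and hourly through eight hours, keeping spare wells for later in case entry is postponed. Have someone hide the labels, and classify at least 100 cells per condition as cytoplasmic, uniform or nuclear.

Compare when entry begins and where it levels off, and repeat with independent transfections. Check any shift in pacemaker neurons before calling it a change in circadian timing.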